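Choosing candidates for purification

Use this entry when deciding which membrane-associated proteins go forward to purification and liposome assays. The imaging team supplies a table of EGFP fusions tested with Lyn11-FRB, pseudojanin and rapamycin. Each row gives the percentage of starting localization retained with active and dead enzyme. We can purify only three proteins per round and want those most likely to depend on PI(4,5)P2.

1. Obtain anchor-free baselines before rejecting anything. Image each candidate alone, with Lyn11-FRB, and with all components, matching expression, DNA load and timing. The anchor can lower localization by itself, which neither table column reveals because both include it and are normalized.

2. Tabulate raw L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities. Check every candidate, since nobody knows how widespread the interference is.

3. Measure free EGFP and calculate 100 × L(EGFP)/L(baseline), the percentage left after full release. A hypothetical floor of 16 and baseline of 20 leave 80%, so a fully dependent protein could rank poorly.

4. Retest weak responders without the anchor, using about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and candidate alone. In separate wells, verify that a PI(4,5)P2 reporter detaches and a phosphatidylserine reporter remains.

5. Shortlist candidates displaced specifically by active enzyme in either assay. Prolonged depletion can act indirectly, so the liposomes, made with and without phosphatidylserine, must settle direct binding.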